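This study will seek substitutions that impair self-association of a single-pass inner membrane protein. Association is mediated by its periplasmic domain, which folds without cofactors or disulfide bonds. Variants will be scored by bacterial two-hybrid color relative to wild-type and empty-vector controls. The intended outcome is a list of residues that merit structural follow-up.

Construct format will be fixed before the main screen, because full-length fusions of E. coli MreC miss some mutants that lose signal as isolated domains. To learn whether this applies to our target, wild type and several probable interface mutants will be assayed both at full length and as anchorless cytoplasmic domains, with both partners mutated.

We will adopt the domain format if wild type is positive in both and some mutants are negative only as domains. Matching losses will favor full-length fusions. Uniformly positive results will prompt additional mutants, and a negative wild-type domain will redirect the work to full-length crosslinking.

Domain negatives will be recorded as candidates, given that misfolding or degradation could account for them. Immunoblots will assess degradation alone. Candidates will then undergo bismaleimidoethane crosslinking in a full-length background containing one interface cysteine and no others, provided their phenotypes persist there.

Dimer fraction will be calculated as dimer divided by the sum of monomer and dimer. Variants reproducibly below the cysteine-only parent will be reported as dissociated or conformationally altered and advanced to structural work.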